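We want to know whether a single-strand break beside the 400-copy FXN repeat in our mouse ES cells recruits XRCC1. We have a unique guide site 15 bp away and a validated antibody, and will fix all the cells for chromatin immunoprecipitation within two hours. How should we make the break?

Damaging DNA beside a repeat calls for care, since repair outcomes differ between motifs. Nicks expand C9orf72 but, for unknown reasons, may not expand FXN or TCF4. Anyone wanting longer FXN alleles should try an adjacent wild-type Cas9 cut, which can add 100–240 copies in about 3% of clones, and check the yield, as labs' results are mixed.

That matters only if your answer depends on recovering expansions. You are measuring early protein binding, which is just as informative if no tract ever grows. Use ordinary D10A nickase ribonucleoprotein, which makes the lesion you are asking about. Electroporate it, fix on schedule, and compare enrichment at the flank with the usual catalytically dead Cas9 control.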